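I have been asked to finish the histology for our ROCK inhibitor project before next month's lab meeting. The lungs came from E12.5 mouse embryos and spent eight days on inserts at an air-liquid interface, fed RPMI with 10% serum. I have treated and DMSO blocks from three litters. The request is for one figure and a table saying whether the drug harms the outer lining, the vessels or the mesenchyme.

Before I blame the drug for anything, I need to know what eight days of culture does to my stains. WT1 and ALDH1A2 would be my natural choices for the lining, yet both can go astray in controls. I should not promise a mesothelial border anywhere, even on top. KDR is similarly doubtful, so I will plan the figure around EMCN, ACTA2 or TAGLN, and POSTN.

This is only thinly documented, so I will test the whole panel on DMSO blocks from each litter, with uncultured E14.5 sections in the same batch. A proper outline in those sections alone would implicate culture. Only markers that consistently label the right structures in DMSO explants earn a table row with scores.

Otherwise the lining gets "not assessable", and I will neither measure coverage nor call gaps an injury. I could not even say that the cells were gone. Answering that would need a validated lineage label. Last, someone should score coded controls, and I will revise any criterion that calls them abnormal.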